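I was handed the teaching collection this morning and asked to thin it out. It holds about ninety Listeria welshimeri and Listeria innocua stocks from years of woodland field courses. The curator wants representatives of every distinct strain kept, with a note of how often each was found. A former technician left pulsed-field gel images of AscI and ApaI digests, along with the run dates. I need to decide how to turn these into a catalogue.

An L. innocua clone can give crisp AscI bands and never yield an ApaI fingerprint. If I catalogue only complete pairs, I could throw out every tube of the strain the students found most often. I don't know whether L. welshimeri behaves similarly, so I'll sort any failures by AscI type and run date and see which they follow.

My catalogue should therefore begin with all readable AscI lanes, grouped where indistinguishable. For each missing ApaI pattern I'll make one new plug and try both enzymes, including a stock I know ApaI cuts. If that control fails, the run needs fixing. If neither enzyme cuts my plug, I'll suspect the preparation. If only the sample's ApaI digest fails again, I'll append "ApaI non-typeable" to its AscI type and move on. Methylation might explain it, but that is untested.

Stocks the technician never digested need their own label. Where one AscI group contains typeable and non-typeable stocks, I'll keep both as possible relatives. Before discarding apparent duplicates matched on one enzyme, I want genomes from different years.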